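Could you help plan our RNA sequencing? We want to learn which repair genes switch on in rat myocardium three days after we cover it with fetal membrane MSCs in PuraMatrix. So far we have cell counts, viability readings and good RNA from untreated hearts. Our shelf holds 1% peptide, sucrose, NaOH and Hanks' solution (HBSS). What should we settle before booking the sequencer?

First secure a living coat that stays put, or you could be sequencing a response to dead or absent cells.

Order 2.5% stock. You need 0.8–1.0% after mixing, and your bottle gives only 0.5% when mixed equally with cells. Four parts peptide to one part cells, with dry sucrose, would reach 0.8%, but that ratio supplies less salt and buffer and is untested.

Leave the NaOH on the shelf. Neutralizing beforehand aggregates the peptide and raises cell death, while dispersing the aggregates by sonication yields a coat that the heart sheds within an hour. Your cells can tolerate that long at the unadjusted mixture's pH of 4–5.

For 0.9%, thin the new stock by sonication and add 11 µL of 36% sucrose to 29 µL. With the heart in view, fold in 40 µL HBSS carrying a million MSCs, then spread it in drops.

Book sequencing once viability matches saline at 10 and 60 minutes and labeled cells remain on the heart an hour after closing. Bench adhesion cannot substitute for that last check.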